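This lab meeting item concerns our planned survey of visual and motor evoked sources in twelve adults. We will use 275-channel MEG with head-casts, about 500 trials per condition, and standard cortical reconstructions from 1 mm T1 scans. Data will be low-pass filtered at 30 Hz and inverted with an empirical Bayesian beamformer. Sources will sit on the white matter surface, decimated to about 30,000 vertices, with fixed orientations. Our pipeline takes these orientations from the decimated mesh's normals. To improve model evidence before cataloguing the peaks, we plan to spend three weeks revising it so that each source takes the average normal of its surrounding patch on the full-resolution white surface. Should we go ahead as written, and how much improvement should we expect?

There is good reason to expect better orientations to help. Decimation distorts local geometry, so normals from the coarse mesh can point away from the true current direction, and averaging over the full-resolution patch should reduce that error.

Could other errors swamp the benefit? Head-casts keep movement and coregistration error small, and 500 trials should give clean evoked responses. The 30 Hz filter retains the main components and leaves their field patterns largely intact. Our data should therefore be sensitive to orientation.

The harder issue is whether we would be refining the right quantity. MEG mainly sees currents along pyramidal dendrites, which run through the cortex toward the pia. Both our current and proposed methods assume that this direction is perpendicular to the white surface. Where columns bend or fan out around folds, it need not be, and both methods also inherit local segmentation errors from the 1 mm scans. The revision could beat our baseline while retaining much of the same bias, and comparing only those two would never tell us.

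Our standard reconstructions already offer an alternative, because white and pial vertices normally correspond one to one. The vector joining each pair uses both boundaries and approximates the column's course more directly. It is still a straight line, and it depends on pial segmentation, but it needs only a subtraction and normalization, so it should take days to implement.

We should not spend the three weeks as written. We should use those white-to-pial vectors, computing them at full resolution and carrying them to the retained vertices so that the pairing survives decimation. Before cataloguing peaks, we should compare free energy against the existing normals in each participant, holding data, source positions and inversion settings fixed.

We can be fairly confident of improving on the current pipeline in most participants, and moderately confident of gaining more than patch averaging would. The facts don't support a numerical estimate, and better evidence may move the peaks only slightly.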